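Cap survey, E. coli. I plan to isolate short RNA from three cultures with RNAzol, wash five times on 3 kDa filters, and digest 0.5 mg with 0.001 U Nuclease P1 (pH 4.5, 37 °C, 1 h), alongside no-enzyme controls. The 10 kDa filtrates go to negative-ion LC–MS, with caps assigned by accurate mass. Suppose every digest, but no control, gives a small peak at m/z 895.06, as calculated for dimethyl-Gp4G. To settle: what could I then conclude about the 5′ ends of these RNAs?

The obvious reading is that some short RNAs carry a dimethyl-Gp4G cap. The washes should remove free dinucleotides, and a peak that needs Nuclease P1 in all three cultures has very probably been released from RNA.

Accurate mass gives only a formula, however. Gp4G and pppGpG, the first two residues of an ordinary triphosphate transcript, are both C20H28N10O21P4. Their dimethyl forms therefore both give m/z 895.06, and both would be absent from the controls.

Could such a fragment survive digestion? Taking a unit as roughly 1 µmol per minute, 0.001 U releases about 0.06 µmol of nucleotide in an hour, against about 1.5 µmol in the sample. Unit definitions vary, but incomplete digestion is quite plausible, and a 2′-O-methyl group would slow cleavage further. A doubly methylated triphosphate end would be unusual, but so would the proposed cap, and a small peak needs very little of either.

The peak would therefore support an RNA-derived species of that formula, without establishing a cap. To distinguish them, redigest with much more P1, which should cleave pppGpG and spare the 5′–5′ bridge. Since methylation can hinder that cleavage, also test alkaline phosphatase, which removes exposed phosphates and leaves a cap intact, and compare retention time and MS/MS with standards. Until then, these ends could be either capped or triphosphorylated.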